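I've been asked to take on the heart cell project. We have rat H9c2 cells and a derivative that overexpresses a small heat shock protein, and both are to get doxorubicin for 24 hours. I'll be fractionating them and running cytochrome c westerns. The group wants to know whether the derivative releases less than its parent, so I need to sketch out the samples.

A fainter cytosolic band would look like protection, but it could also mean that released protein hadn't stayed put. That kind of misreading is real in N13 microglia given soluble amyloid β for a day. Wild-type mitochondria shed about a third more cytochrome c than those of a P2X7-low variant, yet the wild-type cytosol has slightly less. Vesicle export is the favoured explanation, with leakage from damaged cells still possible. For heart cells, this is something I need to test.

I'll run replicate dishes of each line, with and without drug, and load cytosol and mitochondria at equal cell equivalents. Then I'll see whether the cytosol gains what the mitochondria lose. A deficit won't tell me where the protein went.

For mitochondrial loss, I'll start with 100 × (1 − treated/untreated), corrected to VDAC if doxorubicin leaves it alone. Degradation or reduced synthesis could inflate that number.

If both lines balance, with scatter well under the protection we care about, I'll use the cytosol. If not, I'll judge protection by mitochondrial loss.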